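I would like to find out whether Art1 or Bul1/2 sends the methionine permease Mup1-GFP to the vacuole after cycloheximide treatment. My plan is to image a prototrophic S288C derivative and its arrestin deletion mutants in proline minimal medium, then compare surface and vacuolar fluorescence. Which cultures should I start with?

A quick verdict from proline alone could dismiss adaptors that matter on ammonium. For Can1 in Σ1278b, cycloheximide-induced endocytosis requires Bul1/2 on substrate-free ammonium medium, yet limited evidence suggests that neither Bul1/2 nor Art1 is needed on proline.

For Mup1, omit methionine and compare wild-type with art1Δ bul1Δ bul2Δ cells on both nitrogen sources, with and without cycloheximide. Wherever the triple mutant still responds, report these adaptors as unnecessary in that medium, and test Rsp5 and other arrestins. Wherever only the wild type responds, test art1Δ and bul1Δ bul2Δ separately.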